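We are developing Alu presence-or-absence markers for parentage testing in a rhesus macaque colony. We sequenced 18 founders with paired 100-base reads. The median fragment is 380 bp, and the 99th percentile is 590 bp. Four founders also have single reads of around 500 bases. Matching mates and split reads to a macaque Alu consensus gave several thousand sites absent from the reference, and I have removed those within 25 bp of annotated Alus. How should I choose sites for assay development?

Refilter the original calls first, or you may design assays for insertions that do not exist.

Macaque Alus, like human ones, descend from 7SL RNA, whose genes and pseudogenes yield reads that match your consensus. RepeatMasker lists them under srpRNA, so your filter missed them. Discard every candidate within 200 bp of a 7SLRNA annotation.

Next, remove calls supported only by pairs within 590 bp of any reference Alu. Fragments of extreme length reach into existing copies and suggest new ones far beyond your 25 bp margin. Require two supporting fragments on each side of the remaining pair calls.

Spare calls with uniquely anchored long split reads from this wide Alu mask, because their positions do not depend on fragment size. If a junction rests on your 100-base reads beside a reference Alu, verify it by PCR first. Leave unrelated repeats alone.

These widths are starting values and may need adjusting for macaques. For each evidence type, plot call density against distance to each annotation class, and pad until the excess ends. Then test a random set by PCR before building the panel.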